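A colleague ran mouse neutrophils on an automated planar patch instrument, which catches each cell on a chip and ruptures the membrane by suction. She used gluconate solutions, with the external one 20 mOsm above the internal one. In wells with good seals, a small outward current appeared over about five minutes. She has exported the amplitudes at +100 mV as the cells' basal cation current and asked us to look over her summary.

Most people would start with gluconate and a hypertonic bath, but neither ensures that this current is cationic. A chip dialyzes neutrophils just as a pipette does, which activates LRRC8A-dependent anion channels without any swelling. Gluconate passes through them, with roughly 0.16 times chloride's permeability, and adds outward current. She should repeat the run with 100 µM NPPB present externally throughout, after checking that it spares her cation channel. Alternatively, she can gain access with amphotericin instead of rupture, which leaves the anion current essentially absent.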